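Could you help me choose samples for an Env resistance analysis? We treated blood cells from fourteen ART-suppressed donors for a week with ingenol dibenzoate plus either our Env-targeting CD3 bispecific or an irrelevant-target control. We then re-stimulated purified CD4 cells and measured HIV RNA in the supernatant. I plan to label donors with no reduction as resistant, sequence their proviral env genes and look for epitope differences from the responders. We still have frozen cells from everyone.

Check those labels before sequencing. Your PKC agonist can itself lower re-stimulated RNA in some donors, which may hide the bispecific's effect even against your control. A donor with fully recognizable Env could therefore be labeled resistant.

1. Thaw cells from all fourteen and run replicate cultures with vehicle (V), agonist alone (A), agonist plus control (C) and agonist plus active bispecific (T). Match bispecific concentrations and maintain antiretrovirals.
2. After seven days, re-stimulate equal viable numbers of purified CD4 cells from every arm for three days.
3. Flag donors whose A/V drop exceeds replicate variation, fixing the rule before examining the new T values.
4. Confirm that C/A is near one and C is comfortably quantifiable. Calculate 100 × (1 − T/C) from medians and apply a rank test.

Sequence everyone, and report epitope associations both overall and by flag. Unflagged non-responders are your best candidates for resistance, while flagged non-responders are inconclusive. Evidence for this masking is limited, so your own A/V ratios must show whether ingenol dibenzoate lowers the readout.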